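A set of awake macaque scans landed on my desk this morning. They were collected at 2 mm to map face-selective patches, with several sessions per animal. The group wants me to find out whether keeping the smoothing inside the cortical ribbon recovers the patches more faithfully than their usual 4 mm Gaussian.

Most people would set both to 4 mm and compare overlap. But this ribbon is about one voxel thick, so confinement could win merely by averaging fewer voxels.

I'll filter many unit-variance white noise volumes on each monkey's grid, including resampling, and take N = 1/output variance. Then I'll shrink the Gaussian until median cortical N matches, checking real residual variance afterward. Both versions and unsmoothed data get scored against separate sessions. The ribbon earns credit only by beating that weaker Gaussian, and improves recovery only if it also beats no smoothing.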